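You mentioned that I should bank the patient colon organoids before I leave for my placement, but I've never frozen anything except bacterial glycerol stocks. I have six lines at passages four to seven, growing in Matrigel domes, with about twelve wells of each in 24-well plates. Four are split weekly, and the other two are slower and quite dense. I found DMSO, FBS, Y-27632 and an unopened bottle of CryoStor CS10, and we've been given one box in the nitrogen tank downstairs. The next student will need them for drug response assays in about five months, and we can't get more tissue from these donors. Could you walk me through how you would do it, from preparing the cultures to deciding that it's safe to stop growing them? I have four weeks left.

I'd freeze in CryoStor this week, leaving time for a test thaw and a second batch. Use about half the wells of each fast line and expand the rest. Split the two dense lines first, since organoids recover best when small and growing, usually two to four days after passaging.

Break up the domes in cold basal medium, pipette into small fragments, and spin at 300 g for five minutes at 4°C. Wash again if much Matrigel remains. Resuspend about two wells per vial in 0.5 to 1 mL of cold CS10, which already contains DMSO. Freeze overnight at −80°C in a Mr. Frosty or CoolCell, then move to nitrogen on dry ice. FBS with 10% DMSO works if you run out. Aim for ten to twelve vials per line across both batches.

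After a few days in nitrogen, thaw one vial per line quickly at 37°C, wash, and plate in one or two domes with 10 µM Y-27632 for three days. Freezing damage can take days to show, so stop growing a line only once its thaw has regrown, survived a passage and tested negative for mycoplasma. If regrowth is poor, check with a temperature probe in a dummy vial that your container cools at about 1°C per minute before freezing the second batch. Hand any lines that haven't passed to a colleague as live cultures.

Keep two vials per line in another tank if possible. Leave a box map, medium recipe, split ratios and photographs, and ask the student to bank more before starting assays.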